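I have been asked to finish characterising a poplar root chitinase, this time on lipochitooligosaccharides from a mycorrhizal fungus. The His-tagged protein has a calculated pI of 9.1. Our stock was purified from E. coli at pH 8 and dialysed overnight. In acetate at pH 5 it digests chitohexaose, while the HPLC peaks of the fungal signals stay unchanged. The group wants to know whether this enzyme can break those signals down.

I cannot say no yet. These molecules resemble Nod factors, and a chitinase handled like ours can digest chitin oligomers while its Nod factor activity goes undetected. That is established for only one enzyme, so I must test whether it extends to fungal signals. Since the decisive step is unknown, I will change extraction, handling and assay together.

I will lyse cold at pH 7.5, further from the pI, in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. At that same pH, I will wash the nickel resin with 20 mM imidazole and elute with 600 mM. The eluate immediately gets an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. I can skip dialysis because the assay dilutes the imidazole strongly.

Fresh enzyme at 0.25 µg/mL then meets 60 µM substrate in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C, beside an empty-vector control. I will look for butanol-extractable fragments by C18 HPLC and confirm them by mass spectrometry.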